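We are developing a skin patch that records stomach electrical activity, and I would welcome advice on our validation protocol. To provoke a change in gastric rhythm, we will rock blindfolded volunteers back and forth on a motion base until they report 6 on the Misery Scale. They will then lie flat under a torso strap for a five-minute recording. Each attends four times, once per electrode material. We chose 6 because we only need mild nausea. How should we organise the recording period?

Organise it around possible vomiting. Mild nausea can escalate within half a minute, however stable someone seemed beforehand. Over four visits, allow for about one volunteer in four retching or vomiting.

If nausea is essential, record them upright and unstrapped once stationary, with an attendant, a bowl and explicit consent. If vomiting is unacceptable, end motion before nausea, at the first score of 5 or above, or 4 for extra caution, with changes reported instantly.

Earlier stopping remains unvalidated and the rate is uncertain, so count episodes through recovery in a pilot.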